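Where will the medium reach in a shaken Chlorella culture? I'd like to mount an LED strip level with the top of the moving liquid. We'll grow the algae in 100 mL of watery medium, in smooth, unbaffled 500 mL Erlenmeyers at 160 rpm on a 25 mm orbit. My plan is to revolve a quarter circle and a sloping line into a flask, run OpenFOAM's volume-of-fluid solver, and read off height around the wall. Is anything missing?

**Best answer:** Make the base arc meet the cone tangentially before you mesh. For maximum inner radius R, corner radius r and cone angle α from vertical, carry the arc through 90° + α. Begin the cone at height r(1 + sin α) and radius R − r(1 − cos α).

Stopping at a quarter circle leaves a kink. In OpenFOAM models of 40 mL of water in a 250 mL flask, at 250 rpm on a 25 mm orbit, that kink creates a false shoulder and pulls the crest and tail down, about 15 mm at worst. A tangent join removes the shoulder and most of the height error. The size for your culture isn't established, but a similar effect would put your LEDs too low.

**Comment:** Does anyone know why such a tiny corner matters?

**Reply:** The reason is unsettled. It could deflect the flow, or the trouble could be numerical, from poor corner cells or sampling too near the wall. Your glass has no such corner and smoothing costs almost nothing, so build the tangent wall.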